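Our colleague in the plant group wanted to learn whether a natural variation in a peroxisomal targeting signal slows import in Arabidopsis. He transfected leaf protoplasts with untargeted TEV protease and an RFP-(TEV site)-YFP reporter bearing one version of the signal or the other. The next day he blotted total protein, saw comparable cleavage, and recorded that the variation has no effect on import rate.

Image the protoplasts and find out where the released RFP sits. It remains cytosolic if cleavage preceded import, and is peroxisomal if import came first. The blot merges these outcomes. In budding yeast, equal cleavage can mask about a tenfold difference in import before cutting, probably because TEV accompanies its folded substrate inside. Plant peroxisomes also import folded proteins, but whether TEV follows there is uncertain, so he should check his blots against images.

He should fix reporter expression and titrate protease across a hundredfold range, also omitting it once. Confocal sections should show punctate YFP in all samples and punctate RFP without protease. At a shared level giving measurable RFP in both locations, he should use YFP outlines to obtain B, the background-corrected ratio of mean peroxisomal to mean cytosolic RFP.

The fraction imported first is roughly f = Bv/(Bv + 1 − v). He must estimate v himself, as peroxisomal volume over peroxisomal plus cytosolic volume, leaving out vacuole and chloroplasts. A lower f would identify the slower signal.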